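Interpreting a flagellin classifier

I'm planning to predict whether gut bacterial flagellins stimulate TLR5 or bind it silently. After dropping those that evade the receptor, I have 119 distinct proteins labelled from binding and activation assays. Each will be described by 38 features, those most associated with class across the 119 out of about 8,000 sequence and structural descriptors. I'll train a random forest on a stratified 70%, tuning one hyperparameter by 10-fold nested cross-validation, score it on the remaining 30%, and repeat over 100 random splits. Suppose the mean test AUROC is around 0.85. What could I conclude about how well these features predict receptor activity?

An AUROC of 0.85 is implicitly being compared with 0.5, but that baseline holds only if the test labels played no part in building the model. Here the 38 features are chosen using all 119 proteins. Every test protein, unlike a new flagellin, has already helped select descriptors that happen to fit its label.

The bias can be sized roughly. With 119 examples, chance correlations with class have a standard deviation near 0.09. The best 38 of 8,000 meaningless descriptors would have correlations of about 0.25 to 0.35 in magnitude, each giving an AUROC around 0.65. Because these associations span both training and test proteins, combining them could readily yield 0.8 to 0.9, depending on how redundant the descriptors are. Nested tuning does not undo the earlier selection, and averaging over 100 splits does not cancel it, since every split inherits the same leak.

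Relatedness could add further optimism. Random splits may put close homologues on both sides, rewarding recognition of lineage. How much this matters depends on the sequence clustering, whereas the selection leak is certain to be present.

The score of 0.85 would therefore not establish that these features predict receptor activity, because this procedure could produce it from noise. Real signal may exist, but measuring it requires selecting features from all 8,000 within each training set, including the inner tuning folds, and keeping close homologues together when splitting. The result should be compared with the whole pipeline, including selection, run on permuted labels. The corrected AUROC will probably be lower, by an amount only that reanalysis can show.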